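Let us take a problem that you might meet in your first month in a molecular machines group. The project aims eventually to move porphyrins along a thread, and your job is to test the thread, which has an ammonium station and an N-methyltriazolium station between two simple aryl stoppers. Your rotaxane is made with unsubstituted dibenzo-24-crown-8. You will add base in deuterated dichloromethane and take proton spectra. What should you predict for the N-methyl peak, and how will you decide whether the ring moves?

Before predicting that peak, ask what is attached to the ring. When a dibenzo crown carries an amide-linked zinc tetraphenylporphyrin, the methyl moves downfield on deprotonation, by about half a ppm, and people expecting the opposite can mistake success for failure. Now look at our ring. It is unsubstituted. Whatever the group hopes to build later, this molecule has no porphyrin to shield or deshield anything. So we make the ordinary prediction, which is that the methyl moves upfield when the crown reaches the triazolium.

Here is how you do the experiment. Begin with the protonated compound, and assign four things: the methyl singlet, the triazolium C–H, the CH₂ next to the triazolium, and the CH₂ groups on both sides of the ammonium. At this stage the crown sits on the ammonium, which it binds more strongly.

Next, add enough base to deprotonate that station and record the spectrum again. The crown has lost its preferred site and settles on the triazolium. Look for your upfield methyl, and then see that the rest of the spectrum agrees. The triazolium C–H now hydrogen bonds to the crown, so it should go downfield by about one and a half ppm. The CH₂ next to it should follow by about seven tenths. The CH₂ groups beside the former ammonium have lost both the charge and the crown, so they should go upfield by about 1.2 ppm.

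Finally, put the proton back with acid and take a third spectrum. You want the peaks to come back close to where they began. If they don't, or if they contradict each other, you have not yet shown a reversible switch.

For this compound, then, write "upfield" in your notebook. When the methyl goes that way with the other signals in agreement, and acid restores them, tell your supervisor that the thread works.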